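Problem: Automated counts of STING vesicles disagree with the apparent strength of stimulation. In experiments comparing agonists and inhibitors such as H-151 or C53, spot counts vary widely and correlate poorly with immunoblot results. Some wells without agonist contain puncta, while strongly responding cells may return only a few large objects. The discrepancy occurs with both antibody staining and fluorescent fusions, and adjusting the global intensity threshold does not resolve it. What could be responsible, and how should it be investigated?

The likeliest problem is that spot number is a poor measure of STING activation. Activated STING crowds around the Golgi, where unresolved vesicles merge into a few large objects, so counts can fall as the response rises. No global threshold will fix that.

First, overlay the segmentation masks on about twenty cells each from untreated, intermediate and strongly stimulated wells, then work through these causes.

1. If one mask covers the whole perinuclear cluster, objects are merging. Measure the fraction of each cell's background-subtracted STING intensity within a GM130 or Golgin97 mask instead (TGN46 can leave the Golgi upon STING activation). Count peripheral spots separately using local contrast detection, and avoid saturated pixels.
2. If untreated cells contain spots, you may be detecting ER texture, background or basal activation. Knockout and secondary-only controls expose staining artefacts, while untagged cells reveal autofluorescence. If puncta increase with expression, use a stable, low-expressing line, since both overexpression and transfected DNA can activate STING.
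3. If the masks look right, the assays may be reporting different steps. C53 is an agonist that blocks STING's proton channel. Alone or added with another agonist, it can also trap human STING in pre-Golgi puncta that get counted as vesicles, with phosphorylation intact but little LC3 lipidation. This may not hold in every system, so check by imaging simultaneous addition alongside addition after Golgi arrival. H-151 inhibits palmitoylation and signalling without necessarily preventing ER exit. Include each compound alone, and compare phospho-STING and LC3-II separately.
4. If agreement depends on timing, STING may already be dispersing or degrading. Collect matched images and lysates at 0, 0.5, 1, 2 and 4 hours, and blot for total STING too.
5. If replicate wells disagree, check focus and cell density. Use short z-stacks and report values per cell, summarised by well.

For the next run, use one agonist dose series and co-stain for STING, a Golgi marker and phospho-STING (Ser366 in human cells). Set the analysis on those controls and lock it before comparing inhibitors. If segmentation remains unreliable, use phospho-STING intensity per cell for signalling and STING's pixel correlation with the Golgi marker for trafficking.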